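Can a label change the answer?

Antibody marking a protein secreted by endothelial cells traps it at the exit. Add an actin-disrupting drug, and secretory granules fuse into one another far more often, probably because membrane retrieval stalls. The drug wrongly gets all the credit.

A fluorescent actin reporter can partly correct a misshapen yeast mutant, probably by altering actin dynamics. Treated and untreated cells then both start partly rescued, which may hide a supplement's benefit. Both tools act on living machinery, even in controls.

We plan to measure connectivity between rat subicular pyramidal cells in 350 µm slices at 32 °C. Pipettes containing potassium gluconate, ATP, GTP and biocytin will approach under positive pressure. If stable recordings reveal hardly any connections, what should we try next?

Again, every measurement exposes its target to something that could alter it.

| Case | Exposure | Possible misreading |
|---|---|---|
| Granules | Antibody | The drug acts alone |
| Yeast | Reporter | The supplement fails |
| Slice | Pipette solution | Wiring is sparse |

In rat CA3, patching can detect 1% connectivity or less where nucleotide-free pipettes or voltage imaging find 4–5%, possibly because spilled ATP and GTP suppress transmission. For subiculum, this is only a suspicion. Before blaming biology or cut axons, interleave standard and ATP/GTP-free solutions in separate, matched slices, testing roughly 500 directions each and monitoring rundown. Masking should show as a higher rate without nucleotides.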